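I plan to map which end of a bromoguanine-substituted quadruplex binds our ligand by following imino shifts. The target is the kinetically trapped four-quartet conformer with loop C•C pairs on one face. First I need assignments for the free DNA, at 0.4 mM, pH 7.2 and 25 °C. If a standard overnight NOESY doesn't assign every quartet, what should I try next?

Before booking more time, look at what your reporters sit beside. One set touches a site that can bind and release a proton. Any such site changes its neighbours' resonance frequencies each time it switches, and at intermediate rates their peaks become too wide to detect. Extra scans then achieve little.

Your C•C pairs probably do this to the quartet they cover. All four of its iminos are invisible at pH 7.2, so the DNA looks three quartets deep. You would have no imino reporter on that face and could wrongly conclude that the ligand binds only the other.

Titrate the already folded DNA through pH 6.5, 5.8, 5.0 and 4.5, without reannealing, and check that the aromatic peaks keep their conformer ratios. Don't count on chilling it, as the loop motion persists below 0 °C. Find where the imino area reaches 16 protons, probably below pH 6, bearing in mind that the recovered four can share one peak. Run your NOESY there, and trace the cyclic H1–H8 contacts around each quartet before adding ligand.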